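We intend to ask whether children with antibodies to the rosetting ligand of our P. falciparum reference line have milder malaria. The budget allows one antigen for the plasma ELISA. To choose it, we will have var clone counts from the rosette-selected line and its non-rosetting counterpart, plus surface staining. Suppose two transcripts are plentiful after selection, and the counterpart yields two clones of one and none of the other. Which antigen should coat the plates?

Test both variants for function before coating any plates. The reason follows from how each measurement arises.

A transcript at frequency f is missed in n independently sampled clones with probability (1 − f)ⁿ. Rare transcripts therefore often score zero, and zero against two says little.

Selection retains whole cells, along with everything they express. Enrichment thus nominates candidates without proving adhesion, and staining shows only that an antibody recognises the surface. Indeed, an exclusive variant can stain nearly all mature infected cells while the adhesin is one weakly transcribed in the counterpart. This is known from one cultured line, possibly because its cells display both. Such a mistake would make your ELISA measure responses to the wrong protein.

What distinguishes the ligand is its activity. Measure each NTS-DBLα's binding to uninfected erythrocytes, with binding and non-binding controls. Compare their antibodies for rosette disruption at 0.1–100 µg/ml for one hour at 37°C, including irrelevant and non-immune IgG.

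Keep any binder even without disruption, and coat with the binding variant, preferring one whose antibody also disrupts rosettes.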